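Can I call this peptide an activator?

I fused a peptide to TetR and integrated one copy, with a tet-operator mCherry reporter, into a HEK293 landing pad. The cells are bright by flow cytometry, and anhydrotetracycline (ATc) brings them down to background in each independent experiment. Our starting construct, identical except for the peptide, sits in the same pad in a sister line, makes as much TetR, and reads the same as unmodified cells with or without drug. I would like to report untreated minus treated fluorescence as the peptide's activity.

Your sister line is dark even without ATc, and that settles the matter. It shows that TetR, at the same locus and abundance, produces no detectable mCherry when it is free to bind the operators.

The subtraction you propose goes wrong when TetR drives some expression of its own, as it can in *Plasmodium berghei*. The drug pulls TetR and its passenger off the DNA together, so the lost signal includes both contributions, and a useless peptide can look like an activator. In your cells, TetR has no measurable share to remove.

Go ahead as you intended. For each experiment, subtract the treated mean from the untreated mean, then report the average difference with its confidence interval. Because your treated cells and the sister line both sit at background, this gives essentially the same answer as subtracting the sister line. Avoid dividing by that line's background-corrected signal, which is close to zero. You can say that the peptide activates this reporter when tethered by TetR in HEK293 cells.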